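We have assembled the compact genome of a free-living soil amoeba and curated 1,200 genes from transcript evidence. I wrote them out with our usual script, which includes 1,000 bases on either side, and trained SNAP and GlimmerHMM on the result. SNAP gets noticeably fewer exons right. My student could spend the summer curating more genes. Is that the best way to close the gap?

First, export the same training genes with flanks of 250, 500 and 1,000 bases, and retrain both programs on each version. Flank length can matter as much as gene count. Long flanks can cost SNAP up to about ten points of exon sensitivity and specificity while GlimmerHMM holds steady or gains a little, so your script could be creating the gap.

Keep one chromosome's genes out of training for a final test, plus a separate group for tuning. In each export, shift the exon coordinates and check that every gene survives.

Predict across the chromosomes carrying the tuning genes, and score only from each gene's start codon to its stop. Count exons with both boundaries right. Divide by reference exons for sensitivity and by predicted exons for specificity. Give each program its own best length, confirm the ranking on resampled training genes, and score the test chromosome once.

The evidence for this effect is narrow, so let your own scores decide. If your student does add genes, repeat the comparison.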